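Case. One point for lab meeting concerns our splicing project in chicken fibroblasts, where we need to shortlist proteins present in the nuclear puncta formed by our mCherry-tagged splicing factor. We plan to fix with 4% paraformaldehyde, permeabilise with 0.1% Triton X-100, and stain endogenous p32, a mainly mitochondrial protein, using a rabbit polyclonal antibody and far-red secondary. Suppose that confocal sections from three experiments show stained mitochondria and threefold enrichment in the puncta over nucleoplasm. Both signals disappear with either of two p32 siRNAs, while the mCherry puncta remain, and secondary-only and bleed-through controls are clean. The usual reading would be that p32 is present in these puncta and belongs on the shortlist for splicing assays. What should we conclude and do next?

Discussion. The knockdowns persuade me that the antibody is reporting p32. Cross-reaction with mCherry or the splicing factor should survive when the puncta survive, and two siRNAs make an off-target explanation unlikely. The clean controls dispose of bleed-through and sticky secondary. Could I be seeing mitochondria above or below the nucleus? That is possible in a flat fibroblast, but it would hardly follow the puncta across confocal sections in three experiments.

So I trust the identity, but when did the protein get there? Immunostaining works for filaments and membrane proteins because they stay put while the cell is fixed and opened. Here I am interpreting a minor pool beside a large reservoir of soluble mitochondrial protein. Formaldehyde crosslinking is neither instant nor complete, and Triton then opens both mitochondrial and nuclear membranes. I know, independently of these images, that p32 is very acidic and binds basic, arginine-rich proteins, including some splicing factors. That affinity, though, is just as good a reason for p32 to be in the puncta during life, so it is no evidence of an artefact. Does anything we see suggest that protein escaped? The cells are crosslinked in 4% paraformaldehyde before they meet any detergent, and the mitochondria keep their staining. Relocation would need p32 to evade that crosslinking, leave the mitochondria and collect in the nucleus. I cannot strictly exclude it, but nothing here points to it, and a shortlist does not require that last degree of proof.

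Could the antibody have trouble reaching p32 inside a dense body? That would matter if the puncta were unstained. Here they are three times brighter than the nucleoplasm, and that signal disappears with either siRNA while the structures remain. The antibody evidently detects p32 there, and poor access would tend to understate the enrichment.

What remains open is whether p32 does anything to splicing, which is what the next assays are for. At lab meeting I will report that endogenous p32 is enriched in the puncta formed by our tagged factor, show the knockdowns beside the images, and recommend that we shortlist it and go ahead with the splicing assays.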